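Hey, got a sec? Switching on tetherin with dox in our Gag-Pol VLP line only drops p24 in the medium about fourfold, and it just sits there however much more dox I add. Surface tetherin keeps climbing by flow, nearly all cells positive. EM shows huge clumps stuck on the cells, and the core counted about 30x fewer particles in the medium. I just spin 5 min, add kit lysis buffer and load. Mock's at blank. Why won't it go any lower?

Most likely you've hit a floor of p24 that isn't in particles. Tetherin only holds back enveloped particles, but your ELISA also counts soluble capsid from leaky cells or broken VLPs. If about 22% of your uninduced signal is soluble, a 30-fold drop in particles reads as just fourfold. A blank mock can't reveal that, since it has no Gag. Fourfold is probably a lower bound on the particle effect, but this floor doesn't matter in every system, so check yours.

1. Clear medium from uninduced and induced cells at 300 g for 5 min, then 2,000 g for 10 min, and filter at 0.45 µm. Assay before and after. A big drop points to the second suspect, shed cells or tethered clumps surviving your short spin.
2. Pellet the filtrate through 20% sucrose at 100,000 g for 90 min at 4 °C. Without an ultracentrifuge, about 20,000 g for 2 h works for small volumes.
3. Assay the input, top layer and pellet, correcting for volume. Check that the fractions add up to the input, because losing a tiny pellet exaggerates restriction. I'd expect similar soluble p24 in both conditions and something nearer 30-fold between pellets. If so, use pellets routinely, normalised to cellular Gag.

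If the pellets still differ only fourfold, blot them for p24 and Pr55 and ask the core how they counted, since clumps can be undercounted.

Use the lowest dox dose that reaches the plateau in pelleted p24, and wash gently and collect for just 12 to 24 h once tetherin is up, so earlier release doesn't carry over.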